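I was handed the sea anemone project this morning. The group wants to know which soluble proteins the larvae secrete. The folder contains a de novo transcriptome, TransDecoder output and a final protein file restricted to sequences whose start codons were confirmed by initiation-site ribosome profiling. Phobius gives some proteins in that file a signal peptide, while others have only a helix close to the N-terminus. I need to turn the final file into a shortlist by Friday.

Can I take those early helices at face value? That depends on whether Phobius was given the right N-termini. With TransDecoder alone, translation can begin ahead of the real start, and the spurious leader can make a signal peptide look like a membrane span. If that were all I had, I would shorten each suspect to the nearest methionine upstream of its helix and predict again before rejecting it.

But every start in the final file has been confirmed by ribosome profiling. There is no spurious leader to remove. Moving those starts would replace a measurement with a guess, and might make a real anchor look cleavable.

I will use the existing Phobius results, then. Proteins with a signal peptide and no transmembrane helix go on the shortlist. Those with helices stay off, including the ones with a single early helix. In my covering note I will say how the starts were established, and that the list covers only this confirmed set and will miss anything exported without a signal peptide.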